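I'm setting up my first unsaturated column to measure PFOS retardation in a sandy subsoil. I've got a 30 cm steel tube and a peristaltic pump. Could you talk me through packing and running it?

I'd run it vertically with steady drip irrigation and a hanging water column, measuring bromide first and then PFOS at the same water content. These figures assume a 5 cm bore.

Fit a saturated porous steel plate with an air entry value comfortably above your suction, and rest the soil directly on it. Even a thin sand or bead support, if it drains, adds its own PFOS retention at air-water interfaces and inflates your result. Use polypropylene or HDPE lines and bottles, minimal pump tubing and no PTFE. Check blanks and PFOS recovery at working flow and suction before adding soil.

Sieve the soil to 2 mm and pack it slightly moist in 2 cm lifts to field density, typically 1.5 to 1.6 g/cm³, or about 900 g dry. Scratch between lifts to prevent layering. Saturate slowly from below with degassed 5 mM calcium chloride, then feed from above at about 0.5 mL/min through several drip points under a loose cover. Start with 30 cm of suction and adjust towards 60 to 70% saturation. Keep the column on a balance if you can, since drifting water content changes retardation. Similar readings from two tensiometers at different heights indicate uniform conditions.

Once weight and outflow are steady, apply one pore volume of 50 mg/L bromide, counting only water-filled pores, and sample every 0.1 pore volume. Look for 95 to 105% recovery and a rising midpoint near one pore volume. Much earlier arrival suggests channelling, so check the drippers before repacking.

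Next, feed PFOS at about 10 µg/L, or your site concentration, until the effluent matches the feed, then flush with background solution. Sample every half pore volume initially and allow for tens of pore volumes. Retardation is the area above the normalised rising curve plotted against pore volumes.

A matching saturated run lets you separate soil sorption from interfacial retention. If the soil stays too wet, reduce the flow and use regulated vacuum. Free drainage will do for screening, but leaves a wet base.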